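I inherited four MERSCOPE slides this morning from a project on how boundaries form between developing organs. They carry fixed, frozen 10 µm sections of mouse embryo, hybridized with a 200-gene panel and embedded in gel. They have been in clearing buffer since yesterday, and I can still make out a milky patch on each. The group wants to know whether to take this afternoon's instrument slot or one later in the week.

Would a milky patch be acceptable? In young wheat inflorescences it could be, because cell walls probably outlast the protease and detergent. There I would stop digestion after a day and go by autofluorescence and nuclear staining. But these sections are mouse, with no cell walls, so cloudiness most likely means protein and lipid that still need removing. Transparency is the right endpoint. I will continue clearing according to the manufacturer's guidance, inspect the slides daily, and take the later slot once the patches have disappeared.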